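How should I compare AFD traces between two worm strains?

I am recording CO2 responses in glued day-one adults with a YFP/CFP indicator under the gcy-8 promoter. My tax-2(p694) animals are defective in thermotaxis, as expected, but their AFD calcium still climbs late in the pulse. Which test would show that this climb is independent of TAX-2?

Most people would run a t-test on whole-pulse averages, but that blends opposing phases and treats a promoter allele as a null. Despite its thermotaxis defect, p694 enhances that climb, whereas the null tax-2(ot25) removes it.

Image ot25 too. It dims gcy-8 reporters, so keep and genotype faint animals, then increase exposure for them and their controls. Measure the dip, climb, and removal spike individually, since some response survives in both mutants. For the climb, subtract the 30-second prepulse mean ratio from the mean over the pulse's final 30 seconds, then divide by the prepulse mean.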